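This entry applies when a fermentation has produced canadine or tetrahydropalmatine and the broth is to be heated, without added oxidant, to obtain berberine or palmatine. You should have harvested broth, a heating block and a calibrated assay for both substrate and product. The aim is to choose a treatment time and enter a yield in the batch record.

1. Measure molar substrate (S0) and product (P0) first, because unheated broth may already contain product.
2. Hold replicate capped aliquots at 98 °C for 4, 12, 24, 36 and 48 hours. Product (P) can roughly quadruple between hours 4 and 36.
3. Finish when P stops rising beyond replicate error. Substrate disappears much earlier, probably into intermediates, so an early shortfall is often recoverable.
4. Record (P − P0)/S0. Yields span roughly a third to 80%, and no optimal time is established, so repeat this for each new broth.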